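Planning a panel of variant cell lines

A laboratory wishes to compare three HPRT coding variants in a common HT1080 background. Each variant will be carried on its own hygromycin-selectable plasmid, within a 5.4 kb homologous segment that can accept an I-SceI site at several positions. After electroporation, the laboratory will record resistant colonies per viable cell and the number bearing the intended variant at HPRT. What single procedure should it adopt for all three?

The number of useful clones is a product of three terms:

Edited clones = resistant colonies × fraction targeted × fraction retaining the edit.

Conventional linearization before electroporation reduces both of the first two terms. Relative to circular donor cleaved by I-SceI expressed in the cell, it supplies roughly a third of the colonies from the same number of viable cells, and so small a targeted share that a whole experiment may yield nothing. This holds across cut positions at HPRT in electroporated HT1080 cells, although the mechanism is unresolved. All three donors should therefore enter the cells uncut.

The third term depends on design. At 0.3 to 0.55 kb from the cut, a variant survives in about 20 to 33 percent of targeted clones. At 1.2 kb it survives in about two thirds, but targeting is less frequent, so the product need not rise.

The procedure is as follows.

1. For each donor, locate the I-SceI site approximately 0.5 to 1.2 kb from that variant. No distance in this interval is known to be best.
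2. Electroporate cells in 0.8 mL with 10 micrograms of circular donor and 12.6 to 13.3 micrograms of an expression plasmid for nuclear-localized I-SceI. The expressed enzyme accounts for most of the targeting.
3. Count viable cells and select with hygromycin. At a targeted fraction near 0.001 and a retention of one quarter, 16,000 colonies would provide about four edited clones.
4. Identify insertions by PCR at both junctions, remembering that the complete plasmid integrates and the homology is duplicated.
5. Confirm that no unmodified HPRT remains, and sequence the variant.
6. Where the backbone includes HSV thymidine kinase, use ganciclovir to recover derivatives that have lost it. Only a minority of survivors are both backbone-free and edited, so genotype them afresh and assemble the panel from those confirmed.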